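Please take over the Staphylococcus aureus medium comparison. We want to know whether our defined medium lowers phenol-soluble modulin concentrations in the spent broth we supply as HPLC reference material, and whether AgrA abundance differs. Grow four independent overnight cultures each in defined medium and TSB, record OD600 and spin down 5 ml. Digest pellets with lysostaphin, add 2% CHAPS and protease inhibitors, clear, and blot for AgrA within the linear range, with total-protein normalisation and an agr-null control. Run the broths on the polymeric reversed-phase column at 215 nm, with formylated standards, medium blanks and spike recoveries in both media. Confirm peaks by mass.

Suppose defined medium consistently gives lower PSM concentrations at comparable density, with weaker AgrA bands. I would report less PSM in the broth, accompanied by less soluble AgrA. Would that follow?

Thinking first about a newly secreted PSM, I see an amphipathic peptide that can stay dissolved, stick to cells or plastic, aggregate, or be cut by proteases overnight. Those fates could differ between TSB and defined medium, so a lower concentration would not necessarily mean lower synthesis. However, your question concerns what remains in the broth you supply. Losses during culture are part of that outcome.

Losses during measurement would matter more. A peptide in lean medium might adsorb more readily to a vial, while TSB components could overlap its peak at 215 nm. Spike recoveries in both media address the first risk, and medium blanks and mass confirmation address the second. Formylated standards match the main secreted forms, while mass distinguishes deformylated or oxidised versions.

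Next I follow AgrA into the pellet. The cells are crowded and briefly remain alive during lysostaphin digestion, so signalling and phosphorylation could change. The blot measures protein abundance, though, which should shift much more slowly. Medium could alter wall susceptibility, but AgrA should escape along with other cytoplasmic proteins, so total-protein normalisation largely handles unequal lysis. CHAPS may leave aggregated or DNA-associated AgrA in the discarded debris. That would threaten a claim about total cellular AgrA, but you explicitly say soluble. Protein A can bind blotting antibodies, yet it runs well above AgrA, and the null strain helps identify the correct band.

Finally, cultures at comparable density may have spent different lengths of time in stationary phase or reached different pH values. That could explain the result without making it false. Your phrase “accompanied by” does not claim that reduced AgrA caused the PSM difference.

I am reasonably confident that the reading follows, with little risk that these handling effects would overturn it. I would go ahead as planned and, given those results, report less PSM in the defined-medium broth, accompanied by less soluble AgrA, under the conditions tested.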